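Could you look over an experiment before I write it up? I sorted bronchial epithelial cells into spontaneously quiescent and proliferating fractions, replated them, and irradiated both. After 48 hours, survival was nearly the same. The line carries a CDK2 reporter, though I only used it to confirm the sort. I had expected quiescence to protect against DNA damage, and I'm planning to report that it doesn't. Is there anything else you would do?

Your proliferating fraction had two days after irradiation in which to become quiescent, unobserved. If many cells did and were protected, both fractions would survive similarly. Repeat with CDK2 imaging throughout, following daughters, and compare survival among already quiescent, newly quiescent and continuously cycling lineages. Confirm any gap by classifying survivors after most switching has finished and counting only later deaths, because early casualties had no chance to switch. Then irradiate p21 knockouts, which lack spontaneous quiescence, alongside wild type and sham controls. Protection predicts extra radiation deaths in the knockouts.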